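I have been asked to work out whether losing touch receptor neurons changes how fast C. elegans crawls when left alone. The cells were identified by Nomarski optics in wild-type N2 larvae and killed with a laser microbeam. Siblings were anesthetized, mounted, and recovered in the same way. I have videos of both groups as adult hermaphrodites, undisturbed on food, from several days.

Could my controls already be slow? That is a risk when both groups carry an ablation transgene such as miniSOG, which can impair crawling without illumination and hide the effect of killing the cells. Labs differ on this, so anyone using such a line should compare dark carriers with noncarriers on food.

These worms are plain N2, though. There is no transgene to impair the mock-operated siblings, so they are the right baseline. I will calculate ablated minus mock speed, with a confidence interval accounting for plate and day, and report that.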